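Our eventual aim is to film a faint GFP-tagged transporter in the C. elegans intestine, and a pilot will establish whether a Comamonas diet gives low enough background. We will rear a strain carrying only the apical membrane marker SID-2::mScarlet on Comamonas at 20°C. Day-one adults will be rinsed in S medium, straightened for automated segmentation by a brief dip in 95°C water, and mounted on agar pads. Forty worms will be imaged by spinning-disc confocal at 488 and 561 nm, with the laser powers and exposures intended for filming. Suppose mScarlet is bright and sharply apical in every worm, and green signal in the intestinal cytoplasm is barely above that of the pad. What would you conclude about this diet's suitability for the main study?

The pilot found little green signal in worms that had been dipped in 95°C water. Filming will use living worms, so we need to ask whether the background would have survived that preparation.

Some worries are easy to set aside. The laser powers and exposures match the intended ones, so insensitive settings are not the problem. Sharp apical mScarlet shows that the intestine was in focus, and forty worms make a sampling accident unlikely. Day-one adults have less autofluorescence than old ones, which is fine if that is the age you will film. A rinse in S medium should do little to material inside cells.

The dip is different. At 20°C, much of the intestinal autofluorescence sits in gut granules, which are acidic, membrane-bound compartments, with some more coming from flavins. Moderate heat stress or early death can increase fluorescence. Near boiling, however, membranes fail, pH gradients collapse and small fluorescent molecules can disperse or wash out, so the effect could reverse. Brevity offers little protection, because an animal this thin heats through in a fraction of a second. We cannot tell where these worms sit on that curve.

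Doesn't the bright mScarlet show that fluorescence was preserved? It shows that a sturdy protein, anchored to a membrane protein, survived. It says little about soluble compounds held inside fragile granules. Indeed, living adult intestines normally show green puncta under 488 nm light, so cytoplasm almost as dark as the pad could reflect either an excellent diet or lost granule contents. The same images would result from both.

I would conclude that the diet's suitability is still unknown, and would not commit the main study on this result. Repeat the pilot with living Comamonas-fed adults, immobilised as they will be for filming and imaged at the same settings, tracing the intestine by hand if necessary. Include heat-dipped siblings as the one control, and judge the diet on the live background beside the apical membrane. I am confident the present pilot cannot settle the matter, although loss of signal through heating remains only my expectation.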